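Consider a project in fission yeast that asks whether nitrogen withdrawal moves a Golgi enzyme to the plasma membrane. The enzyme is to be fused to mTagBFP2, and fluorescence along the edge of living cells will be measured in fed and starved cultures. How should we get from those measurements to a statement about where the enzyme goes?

Edge brightness sums genuinely localized protein, any tag-driven signal, and background. Subtracting fed from starved isolates movement only if the last two stay constant. In budding yeast, many mTagBFP2 organelle fusions can show intermittent surface rings, probably through the tag, so that assumption needs checking in fission yeast. Untagged cells contain only background, so image them identically in a session with rings. An otherwise identical GFP fusion removes anything specific to mTagBFP2, and separate days expose fluctuation. Therefore, conclude movement only when starvation also raises that fusion's edge signal on several days.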